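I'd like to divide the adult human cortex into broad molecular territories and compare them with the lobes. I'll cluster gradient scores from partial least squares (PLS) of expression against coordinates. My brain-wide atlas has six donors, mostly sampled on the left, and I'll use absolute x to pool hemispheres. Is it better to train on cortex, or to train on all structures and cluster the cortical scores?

Uneven hemisphere coverage is what most people would query, but folding x already pools the two sides.

The larger issue is drawing boundaries inside a fairly uniform area using axes learned only there. Its subtle differences are probably continuations of trends that stand out across the surrounding system, where a fit to position can identify them more easily.

For you, subcortex, brainstem and cerebellum are those surroundings. Without them, the gradients tend to match lobes less closely, and you might conclude that molecular and anatomical divisions agree less than they do. The evidence is confined to one atlas, so check it with your clustering method.

Train on all structures, even though every territory will be cortical. Correct donor effects across the brain together, standardize the coordinates, and choose the component count by cross-validation. Only then take the cortical scores, interpolate them onto the surface and cluster them. Compare lobe agreement with a cortex-only fit and with clusters made from coordinates alone.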